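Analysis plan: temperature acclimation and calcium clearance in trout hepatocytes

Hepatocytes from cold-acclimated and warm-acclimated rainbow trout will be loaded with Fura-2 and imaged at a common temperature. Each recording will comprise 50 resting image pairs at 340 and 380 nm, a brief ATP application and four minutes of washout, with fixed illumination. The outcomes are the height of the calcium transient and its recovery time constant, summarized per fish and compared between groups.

Ratio drift will be removed before either outcome is measured. Fluorescence at the two wavelengths may decay unequally, and subtracting a fixed baseline would let a downward trend pass for faster clearance, or an upward trend for slower clearance.

For each coverslip, ratios from aligned, background-subtracted images will be averaged over all cells. The function D(t) = a·exp(−bt), with b unrestricted in sign, will be fitted exclusively to frames preceding ATP. Washout frames will be excluded because residual calcium would be counted as drift. The fit will be extrapolated, and each cell's ratio multiplied by D(0)/D(t).

Each cell's corrected resting mean, omitting values beyond two standard deviations, will then be subtracted. The decline from peak A at time tp will be fitted with A·exp[−(t − tp)/τ], and residuals will be inspected.

Unresponsive cells must remain flat throughout, and the comparison will be repeated at the uncertainty limits of b. Recordings with spontaneous resting activity will be flagged as unreliable. Correction may be waived where total projected drift is negligible relative to the smallest response.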